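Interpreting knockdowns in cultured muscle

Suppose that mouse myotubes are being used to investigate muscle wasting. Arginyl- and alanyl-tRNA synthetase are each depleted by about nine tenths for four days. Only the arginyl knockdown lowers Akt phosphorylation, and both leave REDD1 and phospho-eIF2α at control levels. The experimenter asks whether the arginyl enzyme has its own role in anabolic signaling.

Four days of depletion have passed without any measurement of a rate. Over that interval, production and degradation can both adjust, so even short-lived REDD1 may look normal when most synthesis is lost. Phospho-eIF2α covers only one form of inhibition. Nor does equal depletion imply equal damage, since one enzyme may become limiting while the other does not. Evidence for these failures is limited and cannot predict the deficit in muscle.

Measure each knockdown on day four with a two-hour [³⁵S]methionine/cysteine pulse in replete medium. Normalize acid-precipitable counts to protein. Obtain background from wells pretreated for 30 minutes with 100 µM cycloheximide, and compute (knockdown − background)/(non-targeting − background).

Where synthesis is reduced, expose control myotubes to cycloheximide doses spanning that reduction for four days, with daily changes of drug and medium. Repeat with lactimidomycin. Compare phospho/total Akt, reporting both signals. If the drugs mimic the knockdown, reduced translation is a viable explanation. Otherwise, selective loss of a regulator and a separate signaling function both remain open.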